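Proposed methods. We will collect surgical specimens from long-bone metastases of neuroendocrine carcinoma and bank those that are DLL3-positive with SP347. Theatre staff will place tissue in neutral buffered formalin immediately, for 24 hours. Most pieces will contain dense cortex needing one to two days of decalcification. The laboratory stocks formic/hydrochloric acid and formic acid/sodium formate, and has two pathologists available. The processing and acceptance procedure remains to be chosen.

Review. Delayed fixation, the usual concern with surgical material, is dealt with by fixing in theatre.

The open choice concerns a long, reactive treatment placed between sampling and measurement. People tend to judge such treatments by how much signal a positive sample retains. That tests for loss only, and a process that manufactures signal can pass it unnoticed.

Here the treatment is decalcification, and because you bank only positives, you may think that the worst outcome is a few missed cases. You could also be banking negative tumours.

Specifically, 24–48 hours in formic/hydrochloric acid, at about pH 0.1, can give negative cells membranous SP347 staining as well as diminishing the true granular cytoplasmic signal. Formic acid/sodium formate, at pH 2.2, causes no detectable loss over that time. Acidity may be the reason, but this is unproven, and the evidence rests on a few cell lines.

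Embed some soft tumour undecalcified wherever possible, and choose the formate mixture for the rest. Validate it first with replicate negative, low and higher expressers at your actual exposure times, against material given only 24 hours of formalin. Both pathologists should record H-scores and localisation. Accept the process only if negatives stay negative, low expressers remain detectable, the pattern is preserved, and score shifts resemble replicate and reader variation. If any specimen does receive prolonged strong acid and stains only on membranes, hold it as indeterminate and leave it out of the positive bank.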